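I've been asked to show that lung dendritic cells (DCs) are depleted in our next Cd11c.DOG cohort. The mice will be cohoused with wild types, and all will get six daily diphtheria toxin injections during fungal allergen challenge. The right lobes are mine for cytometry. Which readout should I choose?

I'm being asked for one verdict on a family of cells. If its members respond differently, their sum will understate the loss. I remember this from Fabry mouse kidney, where enzyme therapy lowers some forms of a stored lipid while stubborn forms prop up the total.

My stubborn pool would be CD64+ inflammatory DCs, which in this model can actually climb past control levels. They can completely cover the conventional DC loss, leaving MHCII+CD11c+ and CD11b+ counts looking as though the injections did nothing.

Effective depletion has to be read from subsets, then. I'll count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s against the wild types, reporting CD26-low CD64+ DCs alongside. I'll draw the boundaries on inflamed controls, since some inflammatory DCs stain weakly for Mgl2.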